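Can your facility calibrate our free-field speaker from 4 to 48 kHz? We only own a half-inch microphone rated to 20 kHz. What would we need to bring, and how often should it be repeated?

That range is routine to calibrate, but it needs a quarter-inch free-field microphone, since yours can't be trusted above 20 kHz. Confirm that one is available when you book, or borrow or rent one with its preamplifier and power supply. Ideally, calibrate in your own booth, because reflections and positioning change the level at the ear.

If the equipment has to travel, bring:

1. The speaker, stand, amplifier and cables, with gain settings marked.
2. Your signal processor and computer, able to sample at about 200 kHz.
3. Your stimulus list and current calibration file.
4. The animal platform and a photo showing speaker distance and angle.
5. Your own microphone, for comparison below 20 kHz.

Check the reference microphone with a 94 or 114 dB calibrator, then place it where the ear would be, facing the speaker. Remove the protective grid if its response chart requires it. Measure every test frequency, and check for distortion at your highest level.

Repeat the full calibration every six to twelve months and after any hardware or layout change. Straight afterward, record 8 and 16 kHz tones with your own microphone as a baseline for weekly checks, and investigate shifts above 2 to 3 dB. Those checks can miss a loss confined to high frequencies, so buy a quarter-inch microphone if you test there regularly.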